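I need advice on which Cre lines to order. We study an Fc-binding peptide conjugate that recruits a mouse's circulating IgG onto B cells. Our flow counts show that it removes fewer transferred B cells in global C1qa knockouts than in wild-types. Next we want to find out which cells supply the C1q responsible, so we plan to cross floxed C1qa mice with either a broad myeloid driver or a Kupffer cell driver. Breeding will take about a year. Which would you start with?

Hold the order until you know there is a C1q requirement to locate. Your conjugate uses host antibodies, and the knockouts may simply supply less effective ones. Even equal total IgG can conceal a poorer subclass mix.

Give both genotypes, vehicle controls included, the same polyclonal IgG batch 24 hours before transfer, then repeat the challenge. Compare depletion, calculated within genotype as 1 − (treated recovery / mean vehicle recovery). If the gap persists, start with the broad driver. If it closes, C1q is dispensable under those conditions, and the crosses lose their rationale.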